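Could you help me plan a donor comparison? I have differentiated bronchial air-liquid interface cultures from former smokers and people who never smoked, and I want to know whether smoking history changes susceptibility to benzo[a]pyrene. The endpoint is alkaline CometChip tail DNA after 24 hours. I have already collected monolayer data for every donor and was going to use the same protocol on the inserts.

Establish your repair inhibitor concentrations before comparing groups. Hydroxyurea and cytarabine make adduct excision visible as breaks, but the usual monolayer amounts, 1 mM and 10 µM, raise background damage after differentiation. You could mistake a donor's inhibitor sensitivity for benzo[a]pyrene susceptibility.

Plan around a quarter of those amounts: 0.25 mM hydroxyurea with 2.5 µM cytarabine, supplied basally for the whole day. Evidence that this transfers between donors is thin, so pilot each donor at zero, one eighth, one quarter, one half and full strength. At each strength, compare vehicle with about 0.57 µg/cm² apical benzo[a]pyrene. Doses that suffice in monolayers may show nothing here.

Look for one shared strength that reveals damage, causes no cytotoxicity and keeps everyone's controls from exceeding 20–30% tail DNA. Then run 0.04–1.14 µg/cm² with and without inhibitors. Subtract the matching vehicle value within each donor and arm, and compare groups using donors as replicates. Measure CYP1A1 induction too, since metabolic differences could explain different responses.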